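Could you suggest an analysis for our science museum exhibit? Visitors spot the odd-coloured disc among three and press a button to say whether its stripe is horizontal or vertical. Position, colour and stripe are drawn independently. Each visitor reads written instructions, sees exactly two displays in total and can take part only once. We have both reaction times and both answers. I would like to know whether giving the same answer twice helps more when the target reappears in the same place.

A straightforward comparison of the second trial with the first will answer this.

In long runs of search trials, that comparison can exaggerate position specificity, because responses from two or more trials back may help at other positions even when the latest one does not. Your visitors see only two displays, so there are no older responses to examine and no decay across trials to fit.

Keep visitors who answered both displays correctly, and apply reaction time limits chosen in advance. Code R as +0.5 for a repeated answer and −0.5 for a switch, and code position and colour repetition likewise. Regress the second reaction time on R, position repetition, their interaction and colour repetition. Each visitor supplies one outcome, so ordinary regression with robust standard errors will do.

Report the switch-minus-repeat benefit for same and different positions, each with a confidence interval. The interaction tests whether those benefits differ. Check second-trial accuracy among everyone who got the first trial right, in case speed was traded for errors, and describe the result as priming from one trial to the next.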